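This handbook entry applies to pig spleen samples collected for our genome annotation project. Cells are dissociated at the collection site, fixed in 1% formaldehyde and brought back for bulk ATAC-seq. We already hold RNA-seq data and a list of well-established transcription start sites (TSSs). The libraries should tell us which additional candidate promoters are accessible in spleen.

Plan on tagmenting at 55 °C. The familiar 37 °C gives better TSS enrichment in native nuclei, but fixation reverses the preference, and 55 °C can improve enrichment by about half.

1. Reserve aliquots for a pilot at both temperatures. Support for this choice is narrow and comes from human cells, so pig spleen needs its own check.
2. Resuspend 20,000 permeabilised nuclei in 6.6 µL PBS containing 0.04% BSA. Scale volumes with input to preserve the proportions.
3. Mix in 10 µL 2× Nextera or Omni buffer, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20, 2 µL water and 1 µL loaded Tn5. Commercial or activity-matched homemade enzyme will do. Avoid substituting THS buffer, which changes the profile.
4. Hold at 55 °C for 30 minutes in a thermocycler without shaking, with the comparison aliquots at 37 °C. This is the step that determines the promoter gain.
5. Add 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K. Shake at 1,000 rpm for 15 hours at 65 °C to undo the crosslinks, then purify, amplify and sequence.
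6. Assess three measures together. Divide peak aggregate coverage at established TSSs by coverage 2 kb away, record the mitochondrial fraction, and calculate the fraction of nuclear reads in pooled peaks. Pooling matters because individual peak calls depend on depth. Reads in peaks alone can conceal the improvement, and the sub-nucleosomal share is unreliable for ranking protocols.
7. Inspect coverage at your targets, because the hotter reaction slightly favours promoters over enhancers. Any benefit at CTCF sites is uncertain.
8. Order at least the required nuclear reads divided by one minus the mitochondrial fraction. Fixed libraries can lose about half their reads to mitochondria, and heat increases the loss.
9. Apply the chosen temperature to every animal, since switching alters apparent motif accessibility.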